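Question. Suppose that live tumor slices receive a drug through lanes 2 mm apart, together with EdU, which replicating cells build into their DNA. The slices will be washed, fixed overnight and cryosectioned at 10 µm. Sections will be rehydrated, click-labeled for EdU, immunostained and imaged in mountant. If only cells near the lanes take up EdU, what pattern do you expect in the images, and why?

Model answer. A delivery site is being inferred from a label after lengthy processing. Any label that can move in the interval may appear where it was never delivered. A marmoset with no detectable transgene in his sperm can still have fluorescent sperm, possibly because cells acquired from a littermate deposit the protein. In tumor sections, Hoechst can spread to every nucleus on wetting, so its pattern must be recorded dry.

Such spreading requires a label that is free to move. EdU is covalently part of the DNA, and the click reaction attaches the fluorophore covalently too, so buffer cannot carry the mark between nuclei. I expect bands of labeled nuclei 2 mm apart, wherever cells near a lane were replicating. The sections can be rehydrated, stained and imaged in one session as planned.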